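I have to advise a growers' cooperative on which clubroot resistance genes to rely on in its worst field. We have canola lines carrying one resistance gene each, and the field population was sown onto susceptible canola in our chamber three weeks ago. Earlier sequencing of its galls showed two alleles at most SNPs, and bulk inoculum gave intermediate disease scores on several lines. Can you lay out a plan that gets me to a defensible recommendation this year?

Bulk scores can hide several races, so your recommendation needs tests on separate, uniform isolates. Single-spore inoculations fail roughly nine times in ten. Start instead from individual infected host cells. Each holds thousands of spores and usually establishes, yet typically gives a nearly pure isolate, probably because one genotype dominates it.

1. Harvest at about five weeks at 20°C, when sections show dense, mature spores without decay. Four weeks is too soon. Save tissue for parental DNA.
2. Chop the fresh galls into protoplast buffer with 1% cellulase and 0.5% pectolyase. Shake gently for 90 minutes in darkness at room temperature.
3. Using an inverted microscope, choose spore-filled cells with crisp edges. They will retain their original shape. Discard leaking cells and those with internal boundaries, which are clumps.
4. Move each through fresh water drops until you see no free spores.
5. Vortex each gently with small beads in 100 µL of water for about 12 minutes. Apply this to three six-day-old susceptible seedlings sharing a pot, and harvest five weeks later.
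6. Screen every isolate with SNP markers showing both alleles in the parent, since an occasional one stays mixed.
7. Sequence purified spores from parent and isolates to about 40× or more. Apply identical filters that retain mixed calls, such as depth of at least 10 and minor-allele frequency of at least 5%. Divide mixed SNPs by all called SNPs. Accept about 1% or less, and otherwise re-isolate.
8. Test several verified isolates per gall on your single-gene lines. Favour genes that hold against all of them, because no one isolate represents the field.

Report the isolates as nearly pure rather than clonal, since rare genotypes can escape detection. The procedure rests on one laboratory's work with Canadian strains in fresh, chamber-grown canola galls, so let your own purity checks decide what you use.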